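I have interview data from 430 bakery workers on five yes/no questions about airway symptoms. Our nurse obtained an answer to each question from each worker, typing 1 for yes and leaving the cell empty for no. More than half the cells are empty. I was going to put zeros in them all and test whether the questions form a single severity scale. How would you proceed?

Enter the zeros. Filling cells is hazardous when the answer is unknown and you insert whichever response looks likeliest for that worker and symptom. That removes chance variation and can make a fit test reject a valid model. Your nurse used an empty cell to record a spoken no, so each zero restores a real answer.

After recoding, confirm that you have 430 rows of five values and that the number of yeses is unchanged. Fit a Rasch model to the whole table by marginal maximum likelihood. Then apply Q1 to compare observed and predicted symptom counts among workers with the same total, and report it with item difficulties, scalability H and person separation reliability.

Interpret the results in the normal way. Should the test fail, examine the symptoms with the largest discrepancies and review how those questions were worded. If it passes and the scale separates workers well enough, use the symptom count as your score. Treating the empty cells as missing, or drawing random values for them, would throw away every no you collected.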